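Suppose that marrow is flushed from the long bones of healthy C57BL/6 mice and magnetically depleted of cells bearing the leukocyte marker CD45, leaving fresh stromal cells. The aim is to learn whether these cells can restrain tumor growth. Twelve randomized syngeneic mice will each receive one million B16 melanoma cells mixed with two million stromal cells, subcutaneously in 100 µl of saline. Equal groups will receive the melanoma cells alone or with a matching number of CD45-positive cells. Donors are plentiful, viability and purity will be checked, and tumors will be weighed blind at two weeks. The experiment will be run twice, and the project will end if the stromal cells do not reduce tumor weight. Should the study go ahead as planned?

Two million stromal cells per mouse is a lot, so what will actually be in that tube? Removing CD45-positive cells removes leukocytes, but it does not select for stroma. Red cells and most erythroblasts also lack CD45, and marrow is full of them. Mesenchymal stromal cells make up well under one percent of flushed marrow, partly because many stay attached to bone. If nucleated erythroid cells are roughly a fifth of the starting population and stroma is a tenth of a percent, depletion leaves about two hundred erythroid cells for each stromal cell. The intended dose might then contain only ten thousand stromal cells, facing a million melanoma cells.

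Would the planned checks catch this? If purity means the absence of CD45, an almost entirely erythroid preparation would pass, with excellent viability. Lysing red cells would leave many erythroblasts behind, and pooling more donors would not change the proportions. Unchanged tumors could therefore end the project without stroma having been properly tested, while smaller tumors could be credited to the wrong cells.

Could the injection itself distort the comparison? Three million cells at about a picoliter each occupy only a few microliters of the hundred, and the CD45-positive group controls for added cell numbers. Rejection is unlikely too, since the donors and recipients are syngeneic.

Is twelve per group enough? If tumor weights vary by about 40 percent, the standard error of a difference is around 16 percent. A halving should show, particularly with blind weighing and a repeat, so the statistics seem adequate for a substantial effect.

But can one dose support a decision to quit? With stroma so dilute, my instinct would be to give more, although a mixture could also contain opposing activities. The design offers no way to choose between those possibilities.

What is known about this comes only from experiments on such preparations, and it runs against that instinct. Suppression can be clear with one CD45-depleted cell per ten tumor cells, then fade until it disappears at two per tumor cell. Further purification is not necessarily required. The evidence is thin and other laboratories agree only in part, so a dose series must establish whether it holds here.

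I would go ahead only after adding groups given 100,000 and one million depleted cells, keeping the melanoma dose fixed and matching a CD45-positive control to the lowest dose. I would stain each preparation for Ter119 and PDGFRα to record what was injected, and repeat the best dose independently. I cannot promise smaller tumors, but this gives a much fairer basis for stopping.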